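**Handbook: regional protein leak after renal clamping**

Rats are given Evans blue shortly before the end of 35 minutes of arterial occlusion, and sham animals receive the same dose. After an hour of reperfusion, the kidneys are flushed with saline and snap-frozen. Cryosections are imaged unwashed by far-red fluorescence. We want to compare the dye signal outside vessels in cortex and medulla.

These are frozen sections read by fluorescence. Leaked Evans blue can go unseen in thin paraffin sections under brightfield, where albumin immunostaining is needed. Fluorescence detects the dye sensitively, so measure it as usual.

1. Excite near 620 nm and collect near 680 nm, where bound dye emits.
2. Hold exposure constant and below saturation so that intensities are comparable.
3. Subtract the background of dye-free kidney to remove autofluorescence.
4. Compare extravascular intensity in each zone with shams, which establish normal uptake.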